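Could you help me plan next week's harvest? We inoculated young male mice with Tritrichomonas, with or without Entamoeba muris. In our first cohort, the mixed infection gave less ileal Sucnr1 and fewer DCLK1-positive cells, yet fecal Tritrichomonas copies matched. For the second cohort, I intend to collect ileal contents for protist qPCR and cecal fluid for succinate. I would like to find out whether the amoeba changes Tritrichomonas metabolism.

Fecal copies come from protists being shed, and shedding can hold steady as the resident cecal population dwindles. Your mice may therefore just carry fewer Tritrichomonas. Neither planned assay will settle this, because ileal qPCR often fails and cecal succinate can remain elevated when tuft responses weaken.

Take about 150 mg of cecal contents from each animal and quantify Tritrichomonas ribosomal DNA. Regress that animal's Sucnr1 on cecal copies and group. Pursue metabolism if a group difference persists at similar burdens. Otherwise, lower burden is your leading explanation, although the link is correlational.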